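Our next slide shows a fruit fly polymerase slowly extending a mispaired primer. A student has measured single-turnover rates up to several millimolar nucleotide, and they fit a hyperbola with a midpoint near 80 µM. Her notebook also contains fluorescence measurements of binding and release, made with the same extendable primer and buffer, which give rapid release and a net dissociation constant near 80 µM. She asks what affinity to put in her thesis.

When would we distrust a rate midpoint? We would if it were our only evidence, or if it sat well above independently measured binding. Extra nucleotide might then be speeding chemistry in an already occupied enzyme. But look at her notebook. Binding and rate saturate together, on the same DNA, so nothing is displacing this midpoint. She should fit rate = kmax[N]/(Kd + [N]) as usual, with [N] the nucleotide concentration, and report a net Kd of about 80 µM with its uncertainty. She needs neither a larger model nor another experiment.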